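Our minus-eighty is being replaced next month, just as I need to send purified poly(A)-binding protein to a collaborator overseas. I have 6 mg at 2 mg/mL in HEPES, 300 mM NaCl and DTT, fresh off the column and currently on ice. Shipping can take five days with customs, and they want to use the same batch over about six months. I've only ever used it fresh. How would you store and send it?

I'd snap-freeze single-use aliquots and ship them on dry ice before the freezer swap, so your collaborator can store the batch at minus eighty.

1. Today, add glycerol to 10% and fresh DTT to 1 mM, keeping the salt at 300 mM.
2. Freeze and thaw one test aliquot, spin it, and compare concentration and RNA binding with unfrozen protein.
3. If it passes, freeze the rest in liquid nitrogen in 50 µL portions.
4. Ship on a Monday with 10 to 15 kg of dry ice, using a courier that replenishes it during customs delays.
5. Keep a third in a neighbor's minus eighty in case the parcel thaws.

If the test aliquot precipitates or loses activity, dialyze the rest into buffer with 50% glycerol, then store and ship at minus twenty.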